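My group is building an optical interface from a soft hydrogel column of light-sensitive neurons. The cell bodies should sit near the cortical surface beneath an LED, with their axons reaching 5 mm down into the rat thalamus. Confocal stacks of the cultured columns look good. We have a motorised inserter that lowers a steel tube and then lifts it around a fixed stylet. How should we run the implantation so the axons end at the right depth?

Keep the tube closed until it reaches the thalamus. Your stylet prevents the column from being pushed during release, but on the downward stroke brain can intrude into the opening and drive the axons up toward their cell bodies. They could then end too shallow despite perfect coordinates.

Make a tear-away cover from thin polymer tubing that barely slides over the steel. Fuse one end in a bag sealer, cut the fused strip back to 0.5 mm, and slit it three times along the tubing's axis for venting and easy rupture. Allow a grip above the skull and room to slide upward. In a gel block, it should enter intact and split when gently pulled.

Load with the axon ends lowest, fit a sterile cover, and descend through opened dura. Immobilise the tube, pull the cover up with forceps, and then run your lifting stroke.

Experience with this approach is slight, and it widens the track. Validate your inserter by clearing thick, immunolabelled slabs from a few immediately collected brains and checking axon length against your stacks.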